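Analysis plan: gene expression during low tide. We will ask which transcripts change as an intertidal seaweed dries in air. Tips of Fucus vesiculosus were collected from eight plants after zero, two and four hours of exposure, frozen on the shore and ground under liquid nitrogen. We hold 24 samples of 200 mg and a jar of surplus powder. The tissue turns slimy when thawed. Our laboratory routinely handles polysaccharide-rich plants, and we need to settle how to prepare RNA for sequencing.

Sliminess alone does not determine the extraction chemistry. In red seaweeds that make agar, the customary CTAB preparation can forfeit three quarters or more of the RNA that fast guanidine lysis and a silica column would deliver, probably because slow handling and precipitation cost more than the extra cleaning gains.

Fucus, however, is a brown seaweed. Its abundant phenolics and viscous alginate tend to defeat columns, so the customary choice is appropriate here.

We will lyse the frozen powder in CTAB buffer, extract with chloroform without phenol, and precipitate RNA from the aqueous phase with lithium chloride. Pellets will be washed in 70% ethanol, dissolved in RNase-free water and treated with DNase. We anticipate a few micrograms or more per sample.

Because season and condition may affect recovery, three portions of surplus powder will be processed first. We will require sufficient RNA for library preparation and a 28S/18S ratio of at least 1.0. The experimental samples will then be extracted identically, and exposure times will be compared with plant as a blocking factor.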